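A neuroscientist could reasonably take DL-AP5 for half-strength D-AP5, an NMDA receptor blocker diluted with its inert mirror image. In mild acid, however, the supposedly idle half enhances the channel ASIC1a. Acid-evoked currents then grow for reasons unrelated to the receptor being studied.

Developmental biologists face something similar with Smad6, which inhibits BMP signals in sea urchins. Low doses let ciliary band tissue spread over one side of the embryo. Higher doses spread it all round, probably by also obstructing the related Nodal pathway. Each experiment reports the sum of an intended and an unintended action.

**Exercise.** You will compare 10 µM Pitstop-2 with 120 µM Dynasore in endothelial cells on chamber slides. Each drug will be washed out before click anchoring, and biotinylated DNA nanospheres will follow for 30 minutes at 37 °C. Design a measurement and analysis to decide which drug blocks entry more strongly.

**Solution.** Ranking inhibitors by an end result assumes that each changes only the step of interest. Otherwise side effects enter the ranking. Here the additional process, like ASIC1a or Nodal, is particle capture at the surface. A drug that reduces capture will seem a better entry blocker than it is. The resemblance is one of logic, since no mechanism is established here.

Both pretreatments do reduce surface binding, despite the synthetic anchors, so predict less signal outside as well as inside. Fix, saturate external biotin with one streptavidin colour, permeabilise and add a second. Unpermeabilised controls should show almost none of the second.

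Uptake is not proportional to binding, so dividing one by the other is only a rough correction. Instead, titrate particles in vehicle-treated cells and plot internal against surface signal. Rank the drugs by how far their internal signals fall below this curve at the binding each actually leaves.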